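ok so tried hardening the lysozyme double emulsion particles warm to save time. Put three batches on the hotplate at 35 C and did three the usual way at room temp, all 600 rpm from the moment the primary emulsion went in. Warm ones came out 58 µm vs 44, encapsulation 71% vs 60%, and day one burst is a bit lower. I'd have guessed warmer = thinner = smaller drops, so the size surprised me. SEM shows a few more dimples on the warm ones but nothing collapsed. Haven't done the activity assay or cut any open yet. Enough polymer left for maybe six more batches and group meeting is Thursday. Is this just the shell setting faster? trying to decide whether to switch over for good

Possibly, but were the room temperature batches on a different stirrer? Two models set to 600 rpm can agitate differently enough to give a size gap like yours, however well replicates agree. Larger size alone can improve encapsulation and lower burst.

If so, run three batches on the hotplate with the heat off, same vessel and bar. Near 58 µm points to the stirrer, near 44 to temperature, and in between to both. Compare encapsulation and burst too.

If it was one stirrer throughout, faster setting is likeliest. Solvent leaves sooner and the drops thicken before they finish breaking up. That also traps more protein and fits the dimples.

Check activity before switching. Lysozyme tolerates 35 °C well, but solvent interfaces can damage it. Compare protein released from your six existing batches using the Micrococcus assay at 450 nm, as activity per mg against fresh lysozyme. Freeze-fracture some for SEM too, looking for a denser skin or large voids.

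If it's temperature, spend three batches stirring at room temperature for 10 to 15 minutes before warming in a water bath on that hotplate, aiming for 44 µm with high encapsulation. If the gain disappears, try warm from the start at about 750 rpm. If 58 µm suits you anyway, save the polymer.

For Thursday, show your comparison plus activity, saying if the stirrer changed too. I'd switch if warm does as well on the same stirrer, activity matches and later release holds up.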